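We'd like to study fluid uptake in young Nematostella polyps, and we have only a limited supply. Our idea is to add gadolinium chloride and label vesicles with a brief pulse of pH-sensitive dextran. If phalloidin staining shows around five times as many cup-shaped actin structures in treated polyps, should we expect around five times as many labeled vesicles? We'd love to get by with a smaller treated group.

Your fivefold figure would come from actin structures frozen at one moment, with no measurement of what they take in. Longer-lived cups would raise that count even if no more vesicles formed, so it supports no particular forecast of yield.

There is also a warning from intact Hydra, where gadolinium can greatly increase cups without detectably increasing vesicles labeled as you propose. Those cups may fail to close, or the dye may overlook their vesicles. I wouldn't assume your anemones behave the same way, but I would test it before committing scarce animals.

Give a few treated and untreated polyps identical dextran pulses, wash them, and count puncta over equal areas. Repeat with another batch. If you can, include a pH-insensitive dextran in a second color after drug pretreatment, and look again after a short chase. Should only that dye or the chase reveal a gain, try adjusting your labeling first.

For now, divide your vesicle target by the untreated yield per polyp and reserve that many for each group. Revise the treated number up or down from the pilot's vesicle counts.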